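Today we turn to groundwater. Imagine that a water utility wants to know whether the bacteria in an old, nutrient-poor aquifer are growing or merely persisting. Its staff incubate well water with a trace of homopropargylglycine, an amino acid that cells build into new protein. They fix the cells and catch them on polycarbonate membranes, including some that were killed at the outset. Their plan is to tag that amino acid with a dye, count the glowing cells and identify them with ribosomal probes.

Click the dye on with picolyl azide while the membrane is still free of agarose. Why that reagent? Starved cells hold very little label, and picolyl azide chelates the copper catalyst, so more of that label gets tagged. With ordinary azide, expect to overlook about half the active cells. Why that order? Probe protocols teach you to embed first, but doing so roughly doubles the background, perhaps because the gel holds dye.

So give each bare wedge 300 µl of fresh copper click mixture containing 5–10 µM Alexa Fluor 488 picolyl azide, for half an hour in the dark at room temperature. Rinse three times in ultrapure water and dry. Now you may embed and hybridise.

The membrane glows too. Press it, cells down, onto glass coated with 3% gelatine, let it dry and lift it away, and your background falls about threefold. Score DAPI-stained cells at a cutoff that leaves fewer than 2% of dead controls positive.

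The evidence here is limited and marine, so try the whole sequence on spare groundwater filters, checking that cells and fluorescence survive.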